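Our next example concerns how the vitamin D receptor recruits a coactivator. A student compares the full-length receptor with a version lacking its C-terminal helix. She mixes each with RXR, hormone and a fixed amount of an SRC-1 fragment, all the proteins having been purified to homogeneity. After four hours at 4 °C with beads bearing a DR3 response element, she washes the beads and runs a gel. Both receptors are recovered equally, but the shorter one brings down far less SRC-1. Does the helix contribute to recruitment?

Before answering, ask what else was in the tube. In mammalian lysate, a truncated protein can be selectively destroyed during hours of cold incubation, because the usual inhibitor cocktails do little against the proteasome. Its absence then passes for weak binding. In that setting, you would add 20 µg/mL MG-132 to every lysate and check survival across the incubation, since the dose has only slender support from an Oct4 deletion.

This student, however, mixed purified proteins. There is no lysate to supply the degradation machinery, and both receptors are on the beads in equal amounts at the end. She has no reason to add MG-132. She also pipetted the same amount of partner into each tube, so neither construct could have changed its expression, and her DNA site suits the receptor's heterodimer with RXR.

She can therefore analyze the gel in the ordinary way. She subtracts the SRC-1 background from beads without the receptor, divides by recovered receptor, and compares replicates. A reproducible drop means that the helix contributes to recruitment under these conditions.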